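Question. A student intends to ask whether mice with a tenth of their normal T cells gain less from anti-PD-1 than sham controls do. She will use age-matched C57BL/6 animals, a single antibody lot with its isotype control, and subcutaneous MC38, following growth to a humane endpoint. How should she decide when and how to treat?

Model answer. Her timing fixes the difficulty of the test, and tests discriminate poorly at their extremes. Strong and weak performers both succeed at a trivial problem, and both fail at an impossible one.

Just-palpable MC38 can be the trivial problem, responding even with few T cells. Advanced MC38 can be the impossible one. Either would lead her to underestimate the cost of lymphopenia.

Since larger tumors respond in some laboratories' hands and not in others', she should first pilot anti-PD-1 alone against isotype in both hosts, at several sizes including 100–200 mm³. If the hosts never diverge, she should pilot 12 Gy locally plus 4 mg/kg cisplatin in all arms at 100–150 mm³, with 10 mg/kg antibody on days 2, 5 and 8. That can make blockade effective in shams only. She should adopt it only if her own shams clearly gain from the added antibody.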